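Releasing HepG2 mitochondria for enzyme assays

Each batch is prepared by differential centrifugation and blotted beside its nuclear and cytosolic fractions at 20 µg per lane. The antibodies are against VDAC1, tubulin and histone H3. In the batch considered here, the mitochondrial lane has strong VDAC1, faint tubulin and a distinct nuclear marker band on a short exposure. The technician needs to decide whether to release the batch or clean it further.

The nuclear marker here is histone H3, a structural chromatin protein. A band would be ambiguous with c-Jun or Jun-D, which also occupy HepG2 mitochondria, but H3 can be read at face value.

1. Hold the batch, because distinct H3 indicates nuclear carryover.
2. Resuspend it and spin at 720 × g for 7 minutes to remove nuclei.
3. Take the upper 70%, avoiding the pellet, and recover mitochondria at 10,000 × g for 12 minutes.
4. Blot again, releasing the batch once its H3 is at most barely visible on a long exposure.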